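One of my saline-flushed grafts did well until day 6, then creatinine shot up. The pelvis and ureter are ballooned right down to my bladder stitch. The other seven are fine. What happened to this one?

This is almost certainly an obstruction at the ureter's junction with the bladder, since the dilation ends there. With seven others doing well, it points to a local surgical complication rather than the saline flush. The likely causes, in order, are:

1. Ischaemic stricture of the distal ureter, which fits the delay. Look for a pale, dusky or fibrotic tip. Next time, keep the ureter short but tension-free and preserve its fat and the tissue near the lower pole.
2. A tight or misplaced stitch, closed off by swelling. Look for suture catching the back wall or a kink. Spatulate, take fine bites and work over a temporary stent.
3. A plug of clot or debris, which will dislodge on flushing. Careful haemostasis at the cut end helps prevent it.

If the animal is alive, speak to your vet today about revision or euthanasia, because potassium can rise quickly. At exploration or necropsy, take pelvic urine for culture, then inject dye gently above the junction and open it from the bladder side. Fix the junction and graft for histology, which will also check for infection or, in an allograft, rejection.

Report it as a ureteric complication and apply your exclusion rule, bearing in mind that the earlier creatinines may be affected too. I wouldn't change the protocol unless it recurs.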